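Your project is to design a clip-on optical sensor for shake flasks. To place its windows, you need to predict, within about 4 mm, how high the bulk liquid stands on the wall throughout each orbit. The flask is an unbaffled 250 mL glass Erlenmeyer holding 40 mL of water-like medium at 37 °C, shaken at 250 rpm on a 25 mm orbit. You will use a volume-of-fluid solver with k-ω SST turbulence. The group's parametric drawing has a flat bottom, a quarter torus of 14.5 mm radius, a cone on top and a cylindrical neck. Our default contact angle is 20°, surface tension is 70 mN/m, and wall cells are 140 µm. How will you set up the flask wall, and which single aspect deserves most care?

Start with the forces on the liquid. At 250 rpm, a 12.5 mm orbital radius gives an acceleration of about 0.9 g. The 40 mL should form a rotating crescent that covers the rounded heel and climbs well onto the cone, with its height set mainly by inertia, gravity and the space available.

The natural setup is a smooth, no-slip wall built from the group's drawing, with most of the worry going into contact angle. But the capillary length is about 2.7 mm, so the whole meniscus at 20° is only around 3 mm tall. Any plausible angle for wetted glass should change that by much less than your tolerance. A small error in surface tension matters less still.

What about the film left behind the crescent? It should be roughly a tenth of a millimetre thick, so 140 µm cells cannot resolve it. However, it holds little of the volume, and you only need to avoid counting it as bulk. The turbulence model could shift the crescent's lag somewhat, but a water-like liquid should follow this shaker comfortably.

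If a well-converged run still misplaced your windows, I would suspect that it described a different flask. A quarter torus ends with a vertical tangent, while the cone leans inward. The drawing therefore has a crease 14.5 mm above the floor, where real glass curves smoothly, and the liquid sweeps across it every orbit.

The crease alone probably displaces the wall by under a millimetre, but errors in inner diameter and cone angle can add to it. Near the crest, the liquid surface rises roughly three millimetres per radial millimetre, so modest shape errors could consume much of your allowance. Mesh refinement would never reveal them.

I would keep the no-slip wall, 20° angle and existing cell size, and give most care to the inner profile, measuring your actual flask and continuing the heel until it meets the cone tangentially. As one precaution, read the height about a millimetre inside the wall to exclude the film. I am fairly confident that the wetting defaults suffice, and moderately confident of meeting 4 mm around the whole orbit.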